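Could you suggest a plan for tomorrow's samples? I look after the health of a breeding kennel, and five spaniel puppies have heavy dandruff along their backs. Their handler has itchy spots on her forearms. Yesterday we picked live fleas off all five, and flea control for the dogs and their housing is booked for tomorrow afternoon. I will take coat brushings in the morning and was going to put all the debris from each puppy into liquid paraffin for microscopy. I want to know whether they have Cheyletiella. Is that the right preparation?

Yes, mount all of it in paraffin.

The time to hold some back is when no fleas have been seen and treatment depends on finding a trace of their dirt. A fragment or two is easily missed in oil, so in that situation you would put half the dry debris on wet blotting paper and accept a positive from either test. You have already picked live fleas off every puppy and arranged treatment. No flea dirt result could change that decision, and setting half aside would only leave you less material in which to find mites.

Here is how I would run the morning.

1. Sample before any product is applied. Stand each puppy over a clean surface and brush its whole body vigorously with your fingertips, paying particular attention to the scaly back.
2. Label each collection and clean the surface between puppies, so that material does not carry over.
3. Pick out the hair and mount all the remaining debris in liquid paraffin under a coverslip. If there is a lot, use several slides, because thick heaps of scale hide mites.
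4. Set moderate light, lower the condenser and scan each coverslip completely, row by row, at ×40 total magnification. Look for both mites and eggs.
5. Examine anything suspicious at higher power. Cheyletiella has prominent hooks on the palps beside its mouthparts.
6. Record mites and eggs for each puppy. Note any flea dirt you happen to see, but there is no need to hunt for it.

A negative slide does not exclude mites. With this much dandruff and an itchy handler, I would collect more material if the first slides show nothing. Go ahead with the flea control whatever you find. If any puppy has mites, review the treatment to make sure that it covers them and includes the animals in contact.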